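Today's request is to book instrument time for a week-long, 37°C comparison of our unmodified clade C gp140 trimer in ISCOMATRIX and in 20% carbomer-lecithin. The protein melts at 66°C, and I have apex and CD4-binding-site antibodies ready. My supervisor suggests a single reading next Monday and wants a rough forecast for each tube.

I would forecast about half the binding in ISCOMATRIX, but nothing detectable in carbomer-lecithin, probably from day three onward. Thermostability will not reliably protect it, and I expect both epitopes to go together, with no lingering CD4-binding-site signal from opened trimers. Monday alone would miss the decay. I will add 0, 2, 6, 12, 24, 48 and 72 hours, express each antibody as a percentage of its own untreated starting response, and run native gels. Few trimers have been characterized this way, so those early readings will check my forecast.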